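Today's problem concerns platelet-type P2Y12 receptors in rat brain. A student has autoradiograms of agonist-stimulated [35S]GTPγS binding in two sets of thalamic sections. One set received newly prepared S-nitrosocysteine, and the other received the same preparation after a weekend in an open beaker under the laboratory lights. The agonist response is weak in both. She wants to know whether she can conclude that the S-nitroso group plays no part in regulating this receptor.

First, test the weekend solution against untreated and pH-matched vehicle sections, using several receptors, including adenosine A1, which fresh donor hardly affects. Aged S-nitrosocysteine can suppress stimulated binding almost completely, even muscarinic responses that fresh donor increases. Her two weak signals could therefore have different causes. Evidence on aging is limited, so this check must decide: if all responses disappear, the beaker is no negative control. She can then assess the S-nitroso group's role by reversing the fresh effect with 1 mM glutathione during labeling and trying other fresh S-nitrosothiols.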